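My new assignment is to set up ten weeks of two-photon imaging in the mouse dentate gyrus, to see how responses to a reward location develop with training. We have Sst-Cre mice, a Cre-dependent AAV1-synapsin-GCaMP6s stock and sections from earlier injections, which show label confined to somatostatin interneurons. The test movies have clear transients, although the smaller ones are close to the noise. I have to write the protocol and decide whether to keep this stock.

A slow indicator in the dentate for ten weeks makes me pause. Heavy viral expression of GCaMP6s or jGCaMP8s there can lead to generalized seizures, usually some six to eight weeks in. But that problem comes from expression in granule cells, whose excitability rises. If they were my target, I would give up sensitivity and take GCaMP6f.

They aren't my target, and the sections show that they aren't labeled. Cre dependence would be no protection in a granule cell driver line, but ours puts the indicator in interneurons, where it is not known to have this effect. The small transients are worth keeping, so I'll stay with GCaMP6s and run the ordinary protocol.

1. I'll inject at the coordinates and dose that gave our existing labeling, then implant the window and head bar.
2. I'll allow about three weeks for recovery and expression, and habituate the mice to head fixation.
3. I'll collect baseline movies and save a reference image of each field so that I can find the same cells again.
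4. During training, I'll hold the laser power and frame rate steady and log position, speed and licking.
5. I'll correct motion, outline cells, subtract neuropil and calculate ΔF/F as (F − F0)/F0, where F0 is baseline fluorescence. Cells with filled nuclei will be dropped as usual.
6. I'll align responses to reward arrival and compare training stages, accounting for running speed and treating the mouse as the unit of replication. Untrained mice imaged on the same schedule will show any drift with time.
7. At the end, I'll do routine histology to confirm placement and cell identity.

The evidence on interneurons is modest, and that histology will tell me whether the granule layer stayed unlabeled. Nothing here calls for changing the indicator or adding an EEG pilot.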